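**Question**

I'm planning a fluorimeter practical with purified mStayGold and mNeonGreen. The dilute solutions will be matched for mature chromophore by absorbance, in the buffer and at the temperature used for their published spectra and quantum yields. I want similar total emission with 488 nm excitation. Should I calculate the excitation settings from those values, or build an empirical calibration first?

**Best answer**

This resembles a familiar trap, in which reference values make an unlike sample seem like the reference. Expectations from human serum, for instance, overstate one transporter's share of cholesterol export to mouse serum, possibly because the sera contain different acceptors. With your proteins, purified values overpredict mStayGold's signal in day-old zebrafish embryos, where it only equals mNeonGreen, for reasons still unknown.

That error needs a difference between the reference material and the specimen. You have none that matters, since you are using purified protein under the published conditions, with known amounts of mature chromophore.

Go ahead and calculate. For each protein, multiply its extinction coefficient at 488 nm by its quantum yield, and set the excitation intensity in inverse proportion to that product.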